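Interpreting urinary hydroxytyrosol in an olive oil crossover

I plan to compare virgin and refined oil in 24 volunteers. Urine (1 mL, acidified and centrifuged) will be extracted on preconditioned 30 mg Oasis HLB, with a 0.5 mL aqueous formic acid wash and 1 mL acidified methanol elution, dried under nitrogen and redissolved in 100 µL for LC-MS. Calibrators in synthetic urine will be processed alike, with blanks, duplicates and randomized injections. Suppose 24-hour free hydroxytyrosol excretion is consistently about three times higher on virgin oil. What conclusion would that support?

My first thought is whether a small, polar catechol survives the extraction, since some could pass through during loading or washing, or stay on the sorbent. In acidified urine, though, hydroxytyrosol is neutral, and HLB retains such phenols reasonably well. The aqueous wash is small and weak, and 1 mL of methanol is ample for a 30 mg bed. Even a large proportional loss would affect the processed calibrators similarly and cancel between the oils. To create this result, recovery would have to be about three times better after virgin oil in the same people, and I see no plausible reason for that.

I also wonder about ion suppression, because synthetic urine will not reproduce a tenfold concentrate of real urine. That could shift absolute concentrations appreciably, and a deuterated internal standard would correct it. But each volunteer is their own control, and swapping oils changes little of the bulk urinary matrix, so a consistent threefold bias is unlikely.

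Then I consider what the free compound represents. Most urinary hydroxytyrosol is present as sulfate and glucuronide conjugates, with more converted to methylated and oxidized products, and dopamine metabolism supplies a background on either oil. These facts limit how I can translate the ratio into an absorbed dose. They give me little reason to doubt its direction, especially as refining removes most of the oil's hydroxytyrosol and its secoiridoid precursors.

I would conclude that virgin oil raises 24-hour urinary free hydroxytyrosol about threefold relative to refined oil, supporting greater intake and absorption of its phenolics and the use of this measure as an exposure marker in the trial. I would report the within-person ratio as it stands. It does not establish that total absorption tripled or that health improved, and estimating total urinary recovery would require measuring the conjugates and other metabolites too.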